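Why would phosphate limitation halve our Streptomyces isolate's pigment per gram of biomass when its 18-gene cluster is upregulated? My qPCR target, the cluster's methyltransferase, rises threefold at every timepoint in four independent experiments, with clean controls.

The cluster as a whole may not be upregulated. I'd believe your qPCR result, but one gene doesn't speak for 18. A cluster that size usually has several transcription units, and the core synthase could fall while the methyltransferase rises. Even co-transcribed genes can diverge, possibly through internal promoters, early termination or unequal RNA decay.

How often that happens is unclear, but your existing cDNA can settle it for your cluster. Test all 18 genes, or at least several core biosynthetic genes plus tailoring, transport and regulatory genes, covering every predicted operon. Plot each separately over time against pigment. If the Cq gap between a core gene and the methyltransferase shifts with phosphate, they respond differently, whatever your normalizer does. Also add a second reference gene, because a drop in hrdB or another normalizer as growth slows would look like consistent induction.

My next suspect is precursor or cofactor supply. Phosphate limitation often induces Streptomyces biosynthetic genes, but severe limitation also restricts ATP, translation and central metabolism, so cells can make more message and less product. Methylation could be particularly vulnerable, since making SAM consumes ATP.

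The third possibility is that the pigment is made but your measurement misses it. Cutting phosphate also cuts buffering, and pH can change a pigment's color, stability and distribution between mycelium and broth. Extra methyltransferase could even shift production toward a derivative that absorbs differently. Storage lipid or glycogen can also inflate dry weight, so compare pigment per liter and per milligram of protein.

For the next culture, I'd run four or five phosphate levels spanning your two conditions, buffered with 50 to 100 mM MOPS. Record the final pH, extract mycelium and broth separately, and compare them by HPLC with a diode array, ideally with MS. Recovery with buffering alone implicates pH. Accumulating intermediates point to a blocked step, while new related peaks suggest diversion to another product. If the whole family of compounds falls while all the genes rise, supply or translation is the likely limit.

In that case, try feeding the likely precursor, and separately about 1 mM methionine, as production begins. If you mainly want more pigment, an intermediate phosphate level that runs out after good growth is your best bet.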